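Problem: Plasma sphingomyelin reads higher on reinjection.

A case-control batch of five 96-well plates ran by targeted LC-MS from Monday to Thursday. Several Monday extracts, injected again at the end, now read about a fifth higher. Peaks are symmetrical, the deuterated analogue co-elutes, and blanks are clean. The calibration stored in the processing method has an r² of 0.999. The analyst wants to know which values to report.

Likely cause: The calibration slope may have moved. Even a lipid's own labelled analogue does not guarantee a constant area ratio, and r² describes only the fit when the standards ran. Why this happens is not established, so confirm it by plotting slopes and pooled quality control (QC) results against injection time.

Remedy: Reprocess every injection against the acceptable calibration closest to it in time on that instrument. This requires at least one full series per plate. Do not combine them, because an average curve preserves the trend.

Regress area ratio R on concentration C for each series, using R = a + bC and 1/C weighting. Discovery work requires r² above 0.99 and six or more standards within 25% of nominal. Report (R − a)/b for standards in analyte-free matrix, or R/b for spiked plasma standards with negligible blanks.

Verification: Recalculated QCs should show neither trends nor steps, with a coefficient of variation within 25%.

If only Monday's curve exists and QCs cannot demonstrate stability, rerun the samples being compared as interleaved replicates beside new standards.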